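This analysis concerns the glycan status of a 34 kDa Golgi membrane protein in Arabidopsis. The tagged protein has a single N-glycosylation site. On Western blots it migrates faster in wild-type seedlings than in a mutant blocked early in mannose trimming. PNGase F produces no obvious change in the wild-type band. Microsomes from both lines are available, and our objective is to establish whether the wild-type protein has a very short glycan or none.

The unchanged band is inconclusive, because a small loss may go unresolved, and both lone GlcNAc and core α1,3-fucosylated glycans resist PNGase F. Interpretation will therefore depend on first demonstrating single-sugar resolution.

Mutant microsomes will be denatured in 1% SDS at room temperature and divided for no enzyme, complete Endo H digestion and complete PNGase F digestion. Nonionic detergent will precede PNGase F. These samples will occupy consecutive lanes, followed by wild type, with loading adjusted for narrow, matched bands.

We will look for three descending heights in the mutant lanes. The last step corresponds to the GlcNAc retained after Endo H, which can be visible although it contributes only about 0.6% of the mass. This expectation rests on one protein and must hold on repeat gels.

With separated digests, wild type running above the PNGase F product will suggest residual sugar, and co-migration will support its absence. Without separation, we will make no assignment. Conversion of asparagine to aspartate may influence the reference position, and sugar identification will require mass spectrometry or NMR.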